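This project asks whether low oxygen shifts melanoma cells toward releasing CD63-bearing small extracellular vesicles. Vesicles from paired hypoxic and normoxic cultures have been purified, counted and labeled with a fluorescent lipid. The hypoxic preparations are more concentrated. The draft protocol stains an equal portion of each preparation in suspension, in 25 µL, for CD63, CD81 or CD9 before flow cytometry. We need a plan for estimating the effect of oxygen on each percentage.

**Threat to the comparison.** Equal portions put more hypoxic vesicles into each reaction. Crowded, small reactions can report only about a quarter of the CD63 positivity found in larger ones while CD81 and CD9 hold steady. That could imitate a selective oxygen effect. Doubling antibody concentration may not remove it.

**Assay qualification.** For each marker and both oxygen conditions, we will compare 25 with 100 µL, crossing 2.5–20 µg/mL antibody with 2.5 × 10^6 to 10^7 vesicles. Each concentration will have its own isotype gate. We will adopt the cheapest condition at which extra volume, extra antibody and lower input all leave the percentage no higher. Flat intensity will not count as evidence.

**Primary analysis.** All samples will be stained for a given marker at the same qualified volume, concentration and vesicle number. We will report the mean paired difference in percentage positive, with a confidence interval across independent culture pairs.

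**Limits.** Evidence for the volume effect is narrow, and even 100 µL may label incompletely. If no plateau appears, we will report CD63 percentages as lower bounds and the oxygen effect as provisional.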